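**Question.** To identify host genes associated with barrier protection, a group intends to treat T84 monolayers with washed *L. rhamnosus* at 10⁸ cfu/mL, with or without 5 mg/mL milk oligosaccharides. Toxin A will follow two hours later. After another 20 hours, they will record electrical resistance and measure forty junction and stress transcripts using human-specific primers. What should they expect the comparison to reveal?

**Model answer.** Bacterial RNA in the extracts is an obvious worry, but the human-specific primers keep it out of the measurement.

More important is the assumption that a plentiful dose of a growing agent will produce the state to be studied. Living doses change during incubation. Two cultures that start near capacity may end in much the same condition even though only one receives a growth-promoting partner. Such convergence probably accounts for some of the lost synergy in this system, although the mechanism is unsettled.

Both groups here will carry dense bacteria, and the combination should be expected to give little or no protection. The comparison will therefore be between two damaged monolayers. Transcript differences could be wrongly labelled protective, while genes that really accompany protection could be missed.

The group must first find a dose that protects. With this strain and these oligosaccharides, that is near 10⁵ cfu/mL, and the benefit is gone above 10⁷. They should titrate from 10³ to 10⁸ in tenfold steps, with and without oligosaccharides, measuring resistance after toxin and including an oligosaccharide-only control. An unchallenged pilot would mislead them, since too many bacteria can leave resting resistance intact. Rejecting acidic wells would also mislead, since successful cultures reach roughly pH 5. RNA should be collected at the inoculum where the pair most surpasses the sum of its parts, once a second experiment has confirmed it.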